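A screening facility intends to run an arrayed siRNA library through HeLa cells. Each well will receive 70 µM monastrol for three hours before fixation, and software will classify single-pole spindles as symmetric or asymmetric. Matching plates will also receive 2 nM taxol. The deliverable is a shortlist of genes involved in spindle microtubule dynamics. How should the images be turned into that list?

Pair every knockdown with its taxol-treated counterpart, because selection rests on asymmetry that both appears with depletion and recedes with taxol. The rule follows from how the images come about.

Monastrol prevents spindle poles from separating, so mitotic cells collect with a single aster. Disturbing microtubule dynamics can make that aster lopsided. Some asters are lopsided anyway, which makes a control baseline necessary. Low-dose taxol dampens dynamics, so its reversal of an excess links that excess to microtubule behaviour.

1. For each well, calculate the asymmetric fraction as asymmetric monoasters divided by all scored monoasters. This denominator allows for wells with different numbers of mitotic cells.

2. Subtract the fraction for non-targeting siRNA on the same plate. The remainder is the excess associated with knockdown.

3. Repeat the calculation on the taxol plates, using their own non-targeting controls.

4. Retain genes whose excess is reproducible across replicates and shrinks with taxol.

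5. Confirm the retained genes with a second siRNA, to guard against off-target effects.

This derivation never requires knowing which way a protein pushes assembly. Trouble arises when a hit is labelled a growth restraint, because in HeLa cells loss of the assembly promoter DRG1 also gives taxol-rescued asymmetry. Results on that point differ between labs, so anyone later making a claim about growth should compare EB3 comet speeds in their own depleted and control mitotic cells, and obtain the protein's role from independent assays.

The facility, however, has been asked only for genes involved in spindle microtubule dynamics. A promoter and an inhibitor would both be correct entries, and a gene like DRG1 belongs on the list. No purified protein or comet tracking is needed to deliver it. Run the screen as designed and hand over the confirmed, taxol-rescued hits.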